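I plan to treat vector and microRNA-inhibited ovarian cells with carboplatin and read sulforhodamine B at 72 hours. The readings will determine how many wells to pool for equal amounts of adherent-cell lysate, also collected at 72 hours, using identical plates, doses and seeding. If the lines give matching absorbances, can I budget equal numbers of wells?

Scaling between vessels is the usual concern, but your plates and seeding are identical.

A single early reading of a slow process does catch my eye, since whatever has yet to happen gets scored as never happening. Drug-treated Toxoplasma parasites, for instance, can be counted as dead because they haven't yet cleared visible patches in their host cells. With carboplatin, matching curves at 72 hours can hide resistance that emerges by 120, probably because doomed cells still stain. A claim of equal sensitivity would need the longer exposure.

Your question, though, is how much protein is attached at 72 hours. A cell destined to die on day five contributes to both stain and lysate on day three. Budget equal numbers of wells and harvest as planned.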